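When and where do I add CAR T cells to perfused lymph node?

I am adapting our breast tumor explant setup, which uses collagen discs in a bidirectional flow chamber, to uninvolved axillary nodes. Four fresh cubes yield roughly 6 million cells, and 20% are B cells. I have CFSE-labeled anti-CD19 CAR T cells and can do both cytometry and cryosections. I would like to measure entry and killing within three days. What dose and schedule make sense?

Change the mount before worrying about dose. Collagen sponges let a node's lymphocytes wash into the medium, and viability declines, so you would lose targets even without treatment.

Surround four 3 mm cubes with 300 µL of 0.5% agarose at 40 °C, using no discs. When it is firm, place it between the adaptors, add 10 mL of medium, and cycle 3 mL back and forth at 1 mL/min with five-second pauses.

Your T cells go into the medium after 24 hours. A 1:1 dose is total cells multiplied by B cell fraction, or 6 million × 0.20 = 1.2 million. The tissue stays embedded. On paper the pores should block T cells, but a small number reach it and deplete B cells over the next 48 hours.

Then digest two cubes and compare live B cells with matched tissue given untransduced cells. Section the other two to confirm entry, because cytometry includes cells stuck outside. Only one laboratory's work underlies this, so check your own retention as tissue cells/(tissue cells + medium cells).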